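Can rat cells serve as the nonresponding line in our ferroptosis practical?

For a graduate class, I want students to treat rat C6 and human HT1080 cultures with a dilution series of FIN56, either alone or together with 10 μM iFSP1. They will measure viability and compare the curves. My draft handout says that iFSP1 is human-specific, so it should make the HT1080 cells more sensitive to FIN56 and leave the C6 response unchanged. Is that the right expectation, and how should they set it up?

Yes, your handout has it right. The human-specific label misleads people when they put high doses of iFSP1 on purified mouse FSP1 in an NADH/resazurin assay, where the compound inhibits with an IC50 of roughly 13 μM. Your students will be treating intact cells at 10 μM. At that dose, iFSP1 sensitizes human HT1080 cells to FIN56-induced ferroptosis and does not sensitize rat C6 cells. That is the very comparison you are planning, so the explanation for the purified enzyme's behavior has no bearing on it.

The ordinary design is all you need.

1. Seed both lines in multiwell plates at densities that keep untreated wells below confluence until the end of the experiment, and let the cells attach overnight.
2. Prepare your FIN56 dilution series in culture medium, including a point with no FIN56.
3. Give each line the series twice, once with 10 μM iFSP1 and once with vehicle. Use replicate wells and the same final DMSO concentration throughout.
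4. Incubate for your usual FIN56 treatment time, then read viability with your usual assay.
5. Subtract the reading from medium without cells, and express each value as a percentage of the vehicle-only wells for that line.
6. Plot viability against log FIN56 concentration, and fit the curves with and without iFSP1 for each line.

Have the students compare the two curves within each line, since the question is how much iFSP1 changes that line's response. For HT1080, the iFSP1 curve should move toward lower FIN56 concentrations. For C6, the two curves should lie close together.

Keep C6 as the nonresponding line, use iFSP1 at 10 μM, and print the handout as written.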